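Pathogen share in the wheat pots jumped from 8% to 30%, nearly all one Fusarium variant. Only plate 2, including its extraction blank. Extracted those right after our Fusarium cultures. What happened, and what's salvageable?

Almost certainly, material from your Fusarium cultures got into plate 2 during extraction, through pipettes, gloves, aerosols or a shared reagent. Treat the 30% as an artefact. Other plates are usable if their blanks are clean, and plate 2 is probably largely recoverable.

First compare the variant with your cultures' sequence. A match supports carryover, although ITS often cannot separate related Fusarium species. Then run a Fusarium PCR or qPCR on the stored blank, a few plate 2 extracts, a fresh blank made with the old extraction reagents, and a no-template control, using fresh PCR reagents.

1. If the stored blank is positive, as I expect, the extracts are contaminated. Re-extract from retained material with unopened reagents. A positive fresh blank also implicates the old kit, so check anything extracted with it since.
2. If the stored blank is negative, contamination probably entered during PCR or library preparation, and you may only need to reamplify.
3. If the variant differs from your cultures and is concentrated around one very strong well, suspect spillover from a truly infected pot. Re-extract that sample separately from the others.

Before repeating anything, clean surfaces and racks with fresh 10% household bleach, rinse with water, and decontaminate the pipettes. Ethanol will not remove DNA. Use filter tips, randomise treatments, and include two or three blanks plus a few samples from a clean plate to measure any batch effect.

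If no material remains, remove that variant from every sample on all plates, recalculate proportions, and check that enough reads remain. Don't subtract the blank's read count, because a contaminant amplifies disproportionately without competing template. You can then report composition and pathogen share excluding that variant, but its true abundance on plate 2 is lost, which matters because wheat may really carry it. Run the analysis with and without plate 2, and in future extract cultures last, in a separate area.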